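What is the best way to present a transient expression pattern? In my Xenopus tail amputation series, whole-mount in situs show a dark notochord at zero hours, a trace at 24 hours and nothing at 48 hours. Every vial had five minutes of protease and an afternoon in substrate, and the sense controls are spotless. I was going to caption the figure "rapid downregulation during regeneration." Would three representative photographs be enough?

Hold off on that caption, because healing alone can produce those photographs. Your zero-hour notochords had an open end through which reagents could pass. The later ones were capped by epithelium and may contain transcript that your protocol never revealed. Spotless sense controls cannot exclude this, since a probe that fails to enter also leaves no color.

Rework the conditions using the 24- and 48-hour tails as your test material. Raise proteinase K to 15 minutes, at a concentration that leaves the regenerating tip intact. Let each PBS wash, with 0.2% Tween, run for 10 minutes. Then leave the tails in BM Purple with levamisole for about a day, cutting that short if the sense vials begin to color. Include zero-hour tails as positives, but do not let their rapid darkening end the other reactions.

The support for these exact times is thin, and recovered staining is not a quantitative measure. If the decline persists, section unstained tails and hybridize the slides, or examine a reporter, before calling it downregulation.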